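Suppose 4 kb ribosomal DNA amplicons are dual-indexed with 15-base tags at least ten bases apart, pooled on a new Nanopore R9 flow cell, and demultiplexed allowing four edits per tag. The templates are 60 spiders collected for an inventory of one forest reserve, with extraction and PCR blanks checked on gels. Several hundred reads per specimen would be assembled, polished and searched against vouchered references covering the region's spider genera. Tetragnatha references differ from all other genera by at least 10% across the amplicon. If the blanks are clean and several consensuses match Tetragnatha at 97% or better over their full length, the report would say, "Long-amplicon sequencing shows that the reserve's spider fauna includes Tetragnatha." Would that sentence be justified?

Let's start with the tags, since R9 reads are noisy and four edits sounds generous. If the tags are ten edits apart, a read can't be within four of two of them, and it would need at least six errors to land on the wrong one. If that spacing counts only substitutions, indels could narrow it, and chimeras could misplace some reads too. But what would that do to this sentence? Every spider in the pool came from the reserve, so a Tetragnatha read assigned to the wrong specimen still comes from the reserve's fauna. The same goes for DNA passed between specimens, or a Tetragnatha eaten by another spider there.

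What would matter is DNA from somewhere else. The flow cell is new, which removes carryover from an earlier run. Gel-clean blanks can't exclude trace contamination, but a contaminant would have to dominate several specimens' amplicons, competing against their own multicopy ribosomal DNA, while failing to show up in blanks where it had no competition. That isn't a credible explanation for several full-length consensuses.

Could the genus be wrong, then? Ribosomal DNA has very conserved stretches, so a short match might mislead, but these matches span the whole 4 kb. At 97%, we're within about 120 differences of Tetragnatha, whose references are at least 400 from the other genera. That leaves any rival roughly 280 or more away. Polishing several hundred reads should leave errors far below that gap, and those errors wouldn't systematically recreate another genus's diagnostic bases. The references are vouchered and cover the region's genera, which deals with a mislabelled match or an obvious missing relative.

And the wording claims only that the genus is present, with nothing about species or abundance. So yes, given those results, the sentence is justified as written.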